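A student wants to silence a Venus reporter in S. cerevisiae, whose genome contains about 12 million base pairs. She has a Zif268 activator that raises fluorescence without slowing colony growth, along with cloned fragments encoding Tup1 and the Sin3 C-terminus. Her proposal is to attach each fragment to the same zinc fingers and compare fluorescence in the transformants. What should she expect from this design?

Every fluorescence reading requires a transformant that grows, so start with where the protein binds. A given position matches a site of length L with probability about 1/4^L. A genome of G base pairs offers two strands, giving about 2G/4^L chance matches.

For Zif268, L is 9, and 24,000,000/262,144 is roughly 90. GC-rich sites are rarer than this, while tolerated mismatches add many more. Extra transcription near those sites may be harmless, but silencing a single essential gene can stop growth. A healthy activator therefore cannot vouch for a repressor, and either proposed fusion may give no pickable colonies, even at moderate expression.

For TetR's 19-base operator, the same formula gives about 0.0001 matches. She should therefore fuse TetR to Tup1, the stronger of her two domains, through an SV40 nuclear localisation linker. She should express it from the HAC1 promoter and insert four tet operators into the reporter promoter.

The off-target explanation is inferred rather than mapped, so she should confirm that colonies appear within three days, as with an empty vector.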